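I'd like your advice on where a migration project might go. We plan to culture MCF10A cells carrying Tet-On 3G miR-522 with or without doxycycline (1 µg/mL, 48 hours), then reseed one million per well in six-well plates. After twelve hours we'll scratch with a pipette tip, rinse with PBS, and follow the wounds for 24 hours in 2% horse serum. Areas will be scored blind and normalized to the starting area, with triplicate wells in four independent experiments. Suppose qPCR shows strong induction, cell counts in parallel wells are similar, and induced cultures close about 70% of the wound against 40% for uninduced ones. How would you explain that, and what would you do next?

A scratch can close through extra cells as well as movement, so I would consider proliferation first. To turn 40% closure into 70% in a day, though, you would need a substantial difference in growth or starting density. Your parallel counts are similar, and reduced serum limits division, so that is an unlikely explanation.

Doxycycline itself also differs between the groups, and it can affect mitochondrial translation and metalloproteinases. At 1 µg/mL those effects are usually modest, and they would more likely slow closure than nearly double it. If you withdraw doxycycline at reseeding, induction could fade over the following 36 hours, but mature microRNAs and their effects generally persist on that timescale, and fading would shrink the difference rather than create it.

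The likeliest explanation is therefore that miR-522 makes MCF10A cells migrate faster or more persistently into the wound. It could do so by repressing genes that maintain cell junctions or restrain motility, perhaps as part of a partial epithelial-to-mesenchymal shift, although closure alone doesn't identify the mechanism.

I would next film the wound edge and track cells, to see whether they advance as a faster sheet or detach and move individually. Include a control-vector line with and without doxycycline, and ideally a seed-mutant miR-522, to establish sequence specificity. Alongside that, examine E-cadherin localisation, vimentin, ZEB1, SNAI2 and actin organisation. Transwell migration and Matrigel invasion would tell you whether the effect extends beyond sheet movement.

Then run RNA-seq early after induction and look for downregulated transcripts with miR-522 seed matches. Test the best candidates with wild-type and mutated 3′ UTR reporters. The most persuasive result would be a target whose knockdown reproduces the faster closure and whose re-expression, without the binding site, brings induced cultures back towards 40%.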